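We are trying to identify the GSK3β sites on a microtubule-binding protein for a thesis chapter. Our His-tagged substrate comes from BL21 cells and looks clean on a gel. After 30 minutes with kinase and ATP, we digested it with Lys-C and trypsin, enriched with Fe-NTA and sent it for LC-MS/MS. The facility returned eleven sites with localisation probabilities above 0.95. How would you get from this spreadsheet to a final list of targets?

Repeat the experiment with at least three reactions containing GSK3β and three containing only substrate and ATP in the same buffer, and accept only sites that rise reproducibly above those controls.

Even clean-looking bacterial protein can give phosphosites without added enzyme, possibly from the host, co-purifying kinases or instrument carryover. Localisation probabilities cannot separate these from targets. They could make up as much as half your spreadsheet, although the evidence is limited and some laboratories see little, so let your controls establish the proportion.

Use a single substrate batch. Add the same amount of β-casein to all six tubes before digestion, and keep digestion, enrichment, acquisition and search settings identical. Ask the facility to inject controls first or put blanks between samples.

Next, record how many runs in each group contain each site, merging overlapping peptides. Do not economise on controls. The chance of missing a site in n independent runs is (1 − p)^n, where p is its detection probability per run. A site seen half the time escapes one control in two, but three controls only one time in eight.

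Because misses remain possible, obtain peak areas from all six files, whether or not the peptide was identified. Divide by the casein signal and weigh the kinase-to-control ratio against variation between replicates.

Call a site kinase-dependent if it recurs with GSK3β and is absent from controls. If it occurs in both groups but looks stronger with kinase, call it possible until quantification confirms that. If it is unchanged, do not attribute it. Print the control results alongside.

Validate the residues your chapter depends on with radiolabelled ATP, comparing wild type with alanine mutants and including substrate-only and kinase-only tubes. An inactive GSK3β preparation checks for contaminating activity, while a tube lacking ATP reveals pre-existing phosphate.

Lastly, test poorly covered stretches independently, because targets can hide there. Ranking sites requires occupancy data, and relevance to neurons requires evidence from cells.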